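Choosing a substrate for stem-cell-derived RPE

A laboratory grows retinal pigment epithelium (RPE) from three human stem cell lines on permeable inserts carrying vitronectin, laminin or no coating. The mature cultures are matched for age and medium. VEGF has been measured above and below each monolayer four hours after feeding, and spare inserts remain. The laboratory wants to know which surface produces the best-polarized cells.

Most people would first rank the basal:apical VEGF ratios. At four hours, however, polarized cells on coatings can give flat or reversed ratios, making bare inserts look best.

Instead, stain cross-sections for the basolateral membrane protein bestrophin-1. For each side, divide summed fluorescence by signal area, then divide the basolateral value by the apical value. An index above one indicates correct polarity. Rank surfaces by mean index, treating differences within line-to-line variation as ties and VEGF as supporting evidence. Evidence across RPE sources is limited, so confirm the ranking in another differentiation.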